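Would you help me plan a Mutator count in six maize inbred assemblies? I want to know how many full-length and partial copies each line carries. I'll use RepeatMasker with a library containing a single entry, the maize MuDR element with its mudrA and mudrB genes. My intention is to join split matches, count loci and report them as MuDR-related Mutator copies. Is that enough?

Yes, count them as you propose. Superfamily totals go astray when hits inherit a name that no transposase supports, as with Repbase's supposedly autonomous Mutator entries from zebrafish. Such families need a catalytic domain check before they are counted. Your only entry is MuDR, the autonomous element that defines the superfamily, and mudrA encodes its transposase. Its identity is already established.

Run all six assemblies with the same RepeatMasker version and settings. Join neighbouring matches when their orientation and positions along MuDR indicate a single insertion, so that an internally deleted or interrupted copy counts once. Choose a minimum length and a definition of full length beforehand, and apply both to every line. Flag loci that run into assembly gaps, since their completeness cannot be read.

Keep deletion derivatives in the partial category even when they have lost the transposase gene, because they belong to a verified family. Then tabulate full-length and partial loci for each inbred and report them as MuDR-related Mutator copies.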